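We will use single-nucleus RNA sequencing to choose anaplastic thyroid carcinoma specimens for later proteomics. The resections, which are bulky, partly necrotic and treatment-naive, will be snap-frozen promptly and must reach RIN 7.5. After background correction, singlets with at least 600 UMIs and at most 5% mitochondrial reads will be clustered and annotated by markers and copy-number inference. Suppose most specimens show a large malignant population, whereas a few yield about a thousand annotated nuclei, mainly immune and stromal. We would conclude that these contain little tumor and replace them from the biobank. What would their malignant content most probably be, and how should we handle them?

Anaplastic carcinomas can be crowded with macrophages, and a piece of a bulky resection can miss viable tumor, so your reading is possible. Extensive necrosis or poor preservation seems less likely in promptly frozen tissue that reaches RIN 7.5.

The count bothers me, though. A few tens of milligrams of cellular tissue contain millions of nuclei, and you would normally load enough to recover five to ten thousand. Inflamed tissue should supply that easily. With comparable loading, a thousand annotated nuclei suggests that 80 to 90% went missing. If those were mostly malignant, a specimen that was three quarters tumor would give just your result.

What could remove tumor so selectively? The 600 UMI floor should penalize small lymphocytes before large malignant nuclei. Straining and doublet removal could lose giant nuclei, but should leave smaller malignant ones. Loss of thyroid markers is largely covered by copy-number inference.

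That leaves the mitochondrial ceiling, which looks generous because clean nuclei should carry almost no mitochondrial RNA. However, some anaplastic carcinomas arise from oncocytic tumors and can retain cytoplasm packed with mitochondria. If adhering cytoplasm ordinarily contributes 1% of reads, ten times that load gives about 9%. Background correction subtracts the shared ambient signal and could leave this attached material largely untouched. Tumor nuclei would then fail while their immune and stromal neighbors pass, in just a few specimens, all with good RIN.

I think these specimens most probably contain substantial tumor, possibly as much as the others, though I am less sure that mitochondria explain the loss. Keep them, since replacement risks removing a biological subtype from your proteomics. Recluster their barcodes without the mitochondrial ceiling, looking for a population with coherent copy-number changes, and have a pathologist estimate viable tumor on a section adjoining the proteomics piece. Replace only those that histology confirms are tumor-poor.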